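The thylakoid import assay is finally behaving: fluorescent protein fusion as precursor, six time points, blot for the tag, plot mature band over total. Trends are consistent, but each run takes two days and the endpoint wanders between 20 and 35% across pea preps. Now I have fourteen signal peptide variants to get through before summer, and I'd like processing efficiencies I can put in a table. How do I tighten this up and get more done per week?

I would drop to one time point per variant and express each result relative to wild type run on the same prep. A range of 20 to 35% is ordinary between pea preps, and normalising should cancel much of it.

1. Choose the time from your existing curves, where wild type is still rising roughly linearly and the mature band is easy to measure. Endpoints can hide slow variants.
2. Run all fourteen variants together, with wild type in duplicate and a no-thylakoid control. Stagger starts and stops by 30 seconds, and put wild type on every gel. Three or four independent preps then give you the whole table.
3. Make the precursors in advance, freeze single-use aliquots, and match their input by blot. Check that halving the wild-type input gives a similar processed fraction.
4. Harvest peas at the same age and time of day, use fresh thylakoids, and fix chlorophyll concentration, light and temperature. Reuse one batch of stromal extract if your pathway needs it.
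5. Quantify with fluorescent secondaries if available, and check linearity with a dilution series. Include a 10% input lane, because precursor that sticks to washed membranes varies and distorts mature over total. Mature over input is safer in that case.
6. Freeze the stopped samples and batch the blots, so that two import days a week become realistic.

The biggest further saving may be to skip blotting. Many fluorescent proteins stay fluorescent in SDS gels if samples are not heated, so you can scan the gel directly. Validate this once against your blot, and run the chlorophyll well clear of the bands. If the scan shows more processing, the blot may be at fault, since free mCherry, if that is your tag, can blot more weakly than its parent fusion. This may matter little when only a short peptide is removed, but you can check by blotting equal molar amounts of precursor and mature protein.

Report percent of wild type as mean and standard deviation across preps, with the wild-type value in a footnote, labelled as apparent processing unless calibrated. Save full time courses for the few interesting variants, and add thermolysin treatment for those, since protected precursor points to a cleavage defect whereas accessible precursor points to failed transport.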